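When are five results worth little more than one?

In laboratory evolution, five improved clones may carry an identical substitution that does nothing. It can already dominate the starting library, possibly through a cloning bottleneck, so its recurrence reflects ancestry.

In secretion research, proteins are held on a molecular hook, released and timed. Starvation possibly slows the unhooking, in which case five hooked proteins would all suggest slow transport even where transport is normal. Each set of results passes through one fallible step.

Exercise

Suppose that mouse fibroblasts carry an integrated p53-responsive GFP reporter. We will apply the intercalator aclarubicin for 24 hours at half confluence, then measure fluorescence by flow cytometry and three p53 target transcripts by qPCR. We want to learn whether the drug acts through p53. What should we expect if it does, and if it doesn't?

Solution

The four readouts all pass through chromatin, which links them as the library links the clones and the hook links the proteins. In human cells, nucleosome-destabilizing intercalators such as aclarubicin and doxorubicin can activate integrated reporters without p53. At least one also induces native targets, probably by freeing poised promoters. Everything might therefore rise under either hypothesis, falsely implicating p53. With inconsistent results among labs, and a different species here, this is a suspicion to test.

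Concordant fluorescence and qPCR cannot demonstrate p53 activation. Repeat both in matched p53-null fibroblasts, with bleomycin as a DNA-damaging control that leaves histones bound. Its reporter response should vanish in the nulls. Report absolute increases as well as fold induction, because losing p53 can lower the baseline enormously. Aclarubicin itself fluoresces, so measure background in drug-treated cells lacking the reporter; induction that persists in the nulls after subtracting it indicates a p53-independent component.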